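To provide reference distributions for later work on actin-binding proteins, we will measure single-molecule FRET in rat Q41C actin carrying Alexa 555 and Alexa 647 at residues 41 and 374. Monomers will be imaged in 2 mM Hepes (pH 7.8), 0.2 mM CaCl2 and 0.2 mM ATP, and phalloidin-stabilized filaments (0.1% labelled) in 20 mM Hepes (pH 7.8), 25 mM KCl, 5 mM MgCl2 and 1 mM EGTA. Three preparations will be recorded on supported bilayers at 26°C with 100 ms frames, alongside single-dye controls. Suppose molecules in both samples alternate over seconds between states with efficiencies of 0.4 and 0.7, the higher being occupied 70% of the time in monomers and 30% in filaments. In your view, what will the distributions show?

Let's start with what the camera measures, which is how photons divide between donor and acceptor during each 100 ms frame. With dwells of seconds, roughly a tenth of frames or fewer contain a switch. A few hundred photons per frame would give peak widths of roughly 0.05 once we allow for background, comfortably below our 0.3 separation, provided the molecules are anchored well enough to follow.

What else could change that ratio? Neighbouring subunits could exchange energy, but at 0.1% labelling only about 0.5% of labelled actins have a labelled neighbour close enough. Molecules lacking an active acceptor sit near zero after correction, so they can't imitate either state. Selecting spots with one donor and one acceptor, before bleaching, removes those and most optical overlaps.

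The dyes also respond to their surroundings, and we're changing both buffer and subunit packing. That could alter brightness or rotational freedom, but the single-dye controls let us check for brightness changes and flicker, and we can determine the detection correction separately for each sample. A modest correction error would move the peaks without reversing their areas. If actin had only one state, we'd see one peak per sample, perhaps displaced, without repeated opposing donor and acceptor steps between two nonzero efficiencies.

So we should see two peaks at the same positions, 0.4 and 0.7, in both samples, with a little signal between them. The low-to-high areas will be about 30:70 for monomers and 70:30 for filaments, giving means of 0.61 and 0.49. That drop reflects a redistribution between the same two FRET states, and we should histogram individual frames to preserve it. We should label the references as calcium-ATP monomers and phalloidin-stabilized magnesium filaments, since the difference belongs to those whole conditions, and match them when we add binding proteins.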